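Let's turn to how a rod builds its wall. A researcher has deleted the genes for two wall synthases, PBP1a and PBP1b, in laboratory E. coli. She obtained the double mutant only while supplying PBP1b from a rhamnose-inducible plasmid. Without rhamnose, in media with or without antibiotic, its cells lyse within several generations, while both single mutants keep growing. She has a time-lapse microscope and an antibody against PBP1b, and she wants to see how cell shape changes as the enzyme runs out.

Should she just take away the inducer and film? If all she knew was that the mutant had been hard to make, I would ask her to try curing the plasmid first. Construction can fail even when a mutant is viable, and a sequenced, verified null avoids the complications of leaky expression.

But look at what these cells do. They burst when expression is turned down, whether or not antibiotic is present. She has direct evidence that the finished strain needs the protein under her conditions. Depletion is the right experiment.

So she grows the cells with rhamnose to early exponential phase, washes them, and divides them between media with and without it. She keeps everything else matched and includes wild type with empty vector. She films each population, recording length, width, and time of lysis. From parallel cultures, she takes samples for immunoblots before lysis becomes widespread, so that she can relate shape to remaining enzyme. When she writes it up, she calls these cells PBP1b-depleted, because some protein may still be there.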